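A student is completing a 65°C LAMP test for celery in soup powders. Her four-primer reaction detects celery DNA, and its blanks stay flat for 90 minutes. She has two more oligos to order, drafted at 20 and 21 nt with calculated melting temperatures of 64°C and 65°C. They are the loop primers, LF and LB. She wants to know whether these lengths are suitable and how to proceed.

**1. When is a conventional length and Tm a poor guide in LAMP design?**

It can mislead when choosing F1c and B1c, the stem-forming segments at the 5′ ends of FIP and BIP. Each folds back onto a complementary stretch of its own strand, so a two-strand calculation probably underestimates its stability. Cutting both from their 5′ ends often gives a faster or cleaner reaction. For that job, one compares pairs near 17, 15-16, 14 and 12 nt, with stem Tm around 57, 52, 47 and 40°C, and keeps the fastest of those with the cleanest blanks. The evidence for those ranges is modest, which is one reason to test each length.

**2. Does that reasoning apply to her two oligos?**

It does not, because they are loop primers. Each is a separate molecule that must bind a single-stranded loop from solution and be extended. That is the very event a two-strand Tm describes, and there is no fold-back to provide extra stability. Cutting them to a Tm in the forties would weaken binding at 65°C and probably sacrifice much of the acceleration they are meant to supply. Her drafts are suitable as they stand.

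**3. What should she do next?**

She should follow the ordinary procedure. First, she verifies that LF lies between the F1 and F2 regions and LB between B1 and B2, each in the correct orientation. Second, she checks both for hairpins and for dimers with the whole set, especially at their 3′ ends. Third, she orders them at full length. Fourth, she compares reactions with and without them, using replicate positives and no-template controls for 90 minutes, since any added primer can introduce background. Finally, if amplification is earlier and the blanks remain flat, she confirms the assay with about 20 negatives and a celery dilution series in soup extract.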